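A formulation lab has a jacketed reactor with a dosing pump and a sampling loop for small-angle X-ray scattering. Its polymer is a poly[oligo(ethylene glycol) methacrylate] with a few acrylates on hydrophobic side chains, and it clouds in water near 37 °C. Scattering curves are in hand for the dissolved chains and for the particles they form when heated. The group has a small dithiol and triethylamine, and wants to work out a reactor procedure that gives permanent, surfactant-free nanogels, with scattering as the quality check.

A particle scattering curve arises whenever chains gather into dense objects. Above the cloud point, poor solubility gathers them whether or not bonds connect them. A hot curve therefore cannot establish crosslinking.

Below the cloud point, chains stay together only if they are linked, and linking requires dithiol and amine beside the acrylates. Chains collapsing from aqueous solution probably leave those small molecules largely outside, giving aggregates that can redissolve. Dosing dithiol afterward should meet the same obstacle. It follows that all three components should precipitate together from one organic solution.

1. Determine the acrylate content, a, in mol/g by NMR. A polymer mass m carries m × a moles of acrylate. Each dithiol supplies two thiols, so start with 0.5 × m × a moles.
2. Dissolve the polymer in tetrahydrofuran (THF) at about 0.5 mg/mL. To that same solution, add 2,2′-(ethylenedioxy)diethanethiol from a 1 mg/mL THF stock, then catalytic triethylamine. Reaction can now begin, so use this feed promptly.
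3. Have three volumes of deionized water per volume of THF waiting at 70 °C, so that chains collapse on arrival. Omit salt, which enlarges the particles.
4. Pump the feed in dropwise under vigorous stirring. Because THF boils at 66 °C, keep the reactor vented in a fume hood.
5. Maintain 70 °C for two hours, allowing about an hour for evaporation.
6. Record curves hot, well below the cloud point, and reheated.

Networks will swell and contract again, whereas unlinked aggregates will revert to the dissolved-chain curve when cold. In that event, remeasure a and vary the dithiol and amine amounts. Cryogenic electron microscopy can reveal whether the objects are clusters.

Support for this route comes from a single copolymer. Reagent location is inferred and late dosing is untested, so let the cold curve decide whether these starting quantities suit your material.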